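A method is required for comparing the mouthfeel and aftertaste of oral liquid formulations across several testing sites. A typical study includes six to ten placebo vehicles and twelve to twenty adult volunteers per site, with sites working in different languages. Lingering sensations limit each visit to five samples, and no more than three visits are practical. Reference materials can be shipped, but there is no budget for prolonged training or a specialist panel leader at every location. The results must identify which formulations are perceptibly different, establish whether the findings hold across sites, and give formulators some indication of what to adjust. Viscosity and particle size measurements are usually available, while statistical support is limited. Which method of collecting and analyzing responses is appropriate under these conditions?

Use rate-all-that-apply with 10 to 12 terms, scored 1 to 3, with unticked terms counted as zero. Back-translate the terms and anchor them with shipped references in a short orientation.

Each volunteer assesses every vehicle in balanced order across three visits, with spare slots for blind repeats. Standardize on 5 mL held for 10 seconds, ratings immediately and two and five minutes after spitting, and at least ten minutes between samples.

Analyze each attribute centrally with one mixed model template: formulation, site, their interaction and a random volunteer effect. Tukey comparisons identify differences, while the interaction and site plots show each term's consistency. Sites may describe the same difference with different terms, so also calculate Euclidean distances between formulations from each site's means and correlate those across sites. Check that one extreme vehicle isn't driving the agreement. Plot attribute means against viscosity and particle size to guide adjustments.

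Plain checkboxes are simpler if differences are large. Polarized sensory positioning avoids translation, but its references would consume your sample allowance.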